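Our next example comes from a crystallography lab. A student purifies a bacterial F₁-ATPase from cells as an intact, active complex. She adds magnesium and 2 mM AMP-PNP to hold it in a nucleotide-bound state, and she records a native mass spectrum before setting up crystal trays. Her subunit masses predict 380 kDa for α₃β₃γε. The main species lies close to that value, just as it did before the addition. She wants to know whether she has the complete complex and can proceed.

When should AMP-PNP make us hesitate? It should do so when we are building F₁ from separate subunits. There, it can leave us with nothing larger than α₂β₂γε, even though ADP or ATPγS supports a full ring. Bringing in the last αβ pair seems to be the fussy step, so we would test each nucleotide separately beside an ATP control. Laboratories have had mixed results on this, and you should check it on any enzyme you reconstitute.

But look at where her protein came from. The cells had already built the ring before it ever met the analogue. No third pair is waiting to join, and so she has no reason to change nucleotides or run an assembly screen.

She reads the spectrum in the ordinary way. She assigns the charge states, calculates the mass, and compares it with 3M(α) + 3M(β) + M(γ) + M(ε), allowing a little extra for bound nucleotide and salt. A missing pair would take off more than 100 kDa, which she could hardly overlook. Her mass matches the whole complex, and she can set up her trays.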